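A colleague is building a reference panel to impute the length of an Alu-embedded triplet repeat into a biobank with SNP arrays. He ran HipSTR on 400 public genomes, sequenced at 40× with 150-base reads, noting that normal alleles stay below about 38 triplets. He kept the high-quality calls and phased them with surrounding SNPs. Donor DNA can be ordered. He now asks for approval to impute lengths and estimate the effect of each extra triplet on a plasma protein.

The panel's lengths need remeasuring first, because imputation will pass their errors into the effect estimate. Longer alleles inside an Alu yield few usable spanning reads even when they fit within one, and standard callers can disagree with long-read amplicons in over half of carriers. HipSTR often returns only the short allele, so his panel could label long haplotypes as short. Quality filters can pass these false homozygotes, and switching to ExpansionHunter is no assured remedy. The evidence is limited to one locus, but amplicons will show how his behaves.

He should keep the SNP haplotypes, select informative donors, and order DNA for everyone in the final panel. He should then amplify from unique flanks, obtain roughly 3,000 repeat-spanning nanopore reads each, and genotype with TRGT using constant boundaries. Calls that conflict with gel bands or haplotypes need their reads inspected.

Deep nanopore data can still be systematically offset, so he needs one basecalling model and independent fragment sizing of a subset before these counts serve as a reference. He can then rebuild the panel and estimate the effect.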